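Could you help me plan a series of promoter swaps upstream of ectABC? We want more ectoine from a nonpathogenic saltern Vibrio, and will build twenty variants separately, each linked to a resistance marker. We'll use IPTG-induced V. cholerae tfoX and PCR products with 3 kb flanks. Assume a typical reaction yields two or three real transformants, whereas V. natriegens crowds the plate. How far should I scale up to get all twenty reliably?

Colony counts after tfoX induction also depend on QstR, a second competence regulator that can limit the yield. Bigger reactions would leave such a limit in place. Your strain transforms weakly but detectably, so test qstR co-expression before scaling up. Gains of a hundredfold are possible, though they aren't established for weak transformers in general.

1. Put an inducible tfoX-qstR plasmid such as pCS32 into your isolate, and keep the tfoX version for comparison. Don't substitute qstR alone, which gives very few transformants.

2. Grow several independent cultures of each at 30°C. Use LB supplemented with 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl, and begin with 100 μM IPTG.

3. Choose one promoter donor and add 300 ng to cells in 28 g/liter Instant Ocean. Run no-DNA tubes too, and V. natriegens with its own donor.

4. Plate with and without selection, and divide resistant colonies by viable cells. List empty plates as below detection.

5. Let this comparison decide. A large gain means keeping co-expression, while high frequencies with both plasmids mean tfoX is enough. If neither yields anything although the positive control works, measure competence transcripts in induced and uninduced cells.

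6. If both stay low, cure the plasmid from a spare copy and introduce the quorum reporter PluxCDABE-gfp. Dilute 1:5,000, shake overnight at 30°C, and read GFP/OD600 beside a quorum-proficient strain. With a low signal and an intact LuxR-type regulator, delete luxO and keep inducing tfoX. With a normal signal, leave luxO alone.

Size the remaining nineteen reactions from the frequency you get under the best condition. If you have no time for the comparison, use tfoX-qstR for the whole series.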